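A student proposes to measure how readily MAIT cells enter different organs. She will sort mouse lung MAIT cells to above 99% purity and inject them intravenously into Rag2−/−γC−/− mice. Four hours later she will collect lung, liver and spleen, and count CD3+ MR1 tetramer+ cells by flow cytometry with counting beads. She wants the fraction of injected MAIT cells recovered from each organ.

**1. The usual approach is to trust a clean sort, which ignores later growth of contaminants. When does that flaw matter?**

It matters when the graft has time to expand and an effect is then attributed to MAIT cells. Over two weeks in these hosts, conventional T cells go from below 1% to nearly a tenth of the graft. Such experiments call for 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and again on day 5 or 6. Conventional cells become undetectable, while the established graft still holds CD4+, CD8+ and double-negative MAIT cells. Purity and absolute subset counts are checked against untreated recipients.

**2. Does the flaw affect this student's measurement?**

It does not. She harvests after four hours, which is too soon for contaminants to grow out. She also counts tetramer-positive cells directly, so the few conventional T cells are excluded by her gate. Her experiment ends before the first antibody dose would be due. Moving that dose forward would offer no benefit, and subset preservation is not established during or just after dosing.

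**3. What should she do, from sort to result?**

She should sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, reanalyse an aliquot for purity, and record how many viable MAIT cells each mouse receives. At four hours she should prepare the organs consistently, add counting beads, and count live cells with the same markers. An uninjected host will show the background in that gate.

For each sample, she multiplies MAIT events by the ratio of beads added to beads acquired, then divides by the fraction of the organ stained. Dividing this total by the number of MAIT cells injected gives the fraction recovered.

A clean sort and tetramer gating are sufficient for this question. She should carry out the transfer as proposed, without depleting antibodies.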